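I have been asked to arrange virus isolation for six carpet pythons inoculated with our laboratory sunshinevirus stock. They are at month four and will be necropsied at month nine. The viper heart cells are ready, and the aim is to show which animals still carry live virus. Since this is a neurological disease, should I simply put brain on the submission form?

Brain would mislead me. This far into infection it shows lesions most consistently, yet gives no virus in routine culture. Swabs rich in virus do yield it, and liver and kidney often do.

So my job starts while the snakes are alive. I will take weekly oral-cloacal swabs into 3 mL of sterile phosphate-buffered saline, rank them by qPCR, and culture the high-load ones after 0.45 µm filtration. A blank culture will not clear any animal. On the necropsy form, I am writing liver and kidney.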